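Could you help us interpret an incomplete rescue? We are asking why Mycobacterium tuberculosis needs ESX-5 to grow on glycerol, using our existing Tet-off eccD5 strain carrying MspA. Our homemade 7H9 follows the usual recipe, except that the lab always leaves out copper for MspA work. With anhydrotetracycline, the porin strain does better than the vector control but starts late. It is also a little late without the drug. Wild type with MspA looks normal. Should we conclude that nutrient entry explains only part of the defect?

The late start without anhydrotetracycline is the telling detail, because something is holding the porin strain back before you deplete anything. Your recipe still supplies about 3.5 µM zinc, which can inhibit this kind of strain even with copper gone. Wild type tolerates the porin under those conditions, so it cannot vouch for the medium.

Remake the base with no added copper, zinc or iron, using 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. Everything will grow more slowly. If that is unworkable, return ferric ammonium citrate at 40 mg/L, as iron is tolerated.

Pre-deplete the repressed cultures for three days in 100 ng/mL anhydrotetracycline. Wash all cultures, start at OD600 0.01, and renew the drug weekly. Include both backgrounds with both plasmids, repressed and unrepressed, under matched antibiotics.

Call it rescue if the repressed porin strain matches unrepressed controls in that medium, the repressed vector strain stays inhibited, and nothing grows without glycerol. Verify EccD5 depletion and retention of the lipid PDIM. The evidence rests on one strain, so add each metal back separately in yours.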